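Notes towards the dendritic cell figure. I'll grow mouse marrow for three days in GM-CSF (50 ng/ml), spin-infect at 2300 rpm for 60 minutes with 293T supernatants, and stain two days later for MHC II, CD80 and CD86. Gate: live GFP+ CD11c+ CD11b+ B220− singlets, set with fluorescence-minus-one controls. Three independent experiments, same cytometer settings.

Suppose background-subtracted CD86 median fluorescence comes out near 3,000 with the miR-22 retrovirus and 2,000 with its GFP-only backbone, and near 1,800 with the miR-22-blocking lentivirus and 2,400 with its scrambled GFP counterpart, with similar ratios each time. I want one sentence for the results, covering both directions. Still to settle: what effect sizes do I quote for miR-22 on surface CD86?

Suppose our sentence turned out wrong even though the gates and controls looked fine. Working backwards, we would first suspect the infection, because dendritic cells can mature in response to viral particles, 293T supernatant and handling, and fluorescence-minus-one controls cannot see that. However, each construct has its own vector control, which experiences the same treatment, and we compare GFP-positive cells in both. Shared activation may help explain why the controls sit at 2,000 and 2,400, but it cannot by itself create a difference within either pair.

To be fooled, we would need the miR-22 supernatant to be consistently more stimulatory than its backbone, and the blocker supernatant consistently less stimulatory than its scramble. Unequal titres could contribute, especially if we reused single preparations, but two such biases pointing in just the right directions are less likely than a miR-22 effect.

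We might also ask about the gate, since GM-CSF cultures contain immature dendritic cells, mature ones and macrophage-like cells. A median can move because their proportions change. The CD86 histograms and MHC II stain will help us interpret that, but it concerns how the effect arises and leaves a statement about CD86 in the gated population intact.

We therefore quote each effect against its own control: 3,000/2,000 is 1.5-fold, and 1,800/2,400 is 0.75-fold. We calculate those ratios within each experiment and report their average and spread, without pooling the controls or comparing 3,000 directly with 1,800. Our sentence can read: “In GFP+ CD11c+ CD11b+ B220− cells, miR-22 overexpression increased surface CD86 median fluorescence by approximately 50% relative to the GFP-only retrovirus, whereas miR-22 inhibition reduced it by approximately 25% relative to the scrambled lentiviral control (three independent experiments).”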